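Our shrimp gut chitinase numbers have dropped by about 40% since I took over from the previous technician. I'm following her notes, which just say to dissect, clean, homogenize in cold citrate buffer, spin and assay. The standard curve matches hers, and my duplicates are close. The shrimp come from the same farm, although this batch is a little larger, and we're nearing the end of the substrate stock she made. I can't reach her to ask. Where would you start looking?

I'd start with the word "clean". She may have just removed adhering tissue where you flush out the contents, or kept hepatopancreas that you trim away. Gut fluid and hepatopancreas are both rich in chitinase, so either difference could cost 40% while leaving standards and duplicates looking perfect.

Take about six shrimp and keep the gut wall, contents plus rinse, and hepatopancreas separately. Assay each and calculate total activity per animal. If adding back something you normally discard restores her numbers, you have a likely explanation. Her old tissue weights or protein yields may show what she kept.

The substrate is next, since a sugar or dye standard curve doesn't test it. It can deteriorate, and colloidal chitin changes concentration if pipetted without thorough mixing. Save what remains and compare it with fresh stock on one extract, including any extract she left frozen. Fresh colloidal chitin varies between batches, so you need that overlap anyway.

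If neither explains it, look at the animals. Size, molt stage and time since feeding can all shift activity, so compare small and large intermolt shrimp after the same holding time, both per gram of tissue and per milligram of protein.

Should the gap persist, write down your exact method, freeze aliquots of pooled extract as a control for every run, and treat your results as a new baseline.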